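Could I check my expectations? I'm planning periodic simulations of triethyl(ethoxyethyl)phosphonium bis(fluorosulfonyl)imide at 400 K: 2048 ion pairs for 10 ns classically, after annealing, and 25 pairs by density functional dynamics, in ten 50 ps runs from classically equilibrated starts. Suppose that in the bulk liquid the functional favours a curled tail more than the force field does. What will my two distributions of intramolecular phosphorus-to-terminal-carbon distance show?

The tail runs P–CH2–CH2–O–CH2–CH3, so five bonds separate your two atoms. Fully extended, that gives roughly 6.5 Å. Gauche torsions shorten it, and curling the ether oxygen back towards the positively charged head should give something like 4.5–5.5 Å. Both methods should visit much the same conformers, with different weights.

My first question is whether the small box could curl the tail by itself. At roughly 500 Å³ per ion pair, 25 pairs occupy a cube about 23 Å across, compared with about 100 Å for the large system. For size to matter, the cation would need to crowd its own image, or its conformation would need to depend on structure too large to fit. But the whole cation spans only about 10 Å, leaving room for other ions between it and its image. Its shape is set by torsional energies and nearest neighbours, and such a short ether tail does not build extended nonpolar domains. At the same density, box size should have little effect on this distance.

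As for sampling, 25 cations in ten 50 ps runs give 12.5 ns of single-cation trajectory from 250 starting conformations. At 400 K, these torsions should flip on roughly picosecond to tens-of-picoseconds timescales, so the populations can move towards the functional's preference. Drop the early relaxation and take error bars across runs. Any remaining memory of the classical starts would slightly understate the difference.

So you should see two overlapping distributions covering a similar range. The density functional one will be noisier, with more weight at short, curled distances, less in the extended region and a smaller mean. The classical one will be smoother and weighted further towards extended tails. That shift will reflect the real difference between the functional and the force field.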